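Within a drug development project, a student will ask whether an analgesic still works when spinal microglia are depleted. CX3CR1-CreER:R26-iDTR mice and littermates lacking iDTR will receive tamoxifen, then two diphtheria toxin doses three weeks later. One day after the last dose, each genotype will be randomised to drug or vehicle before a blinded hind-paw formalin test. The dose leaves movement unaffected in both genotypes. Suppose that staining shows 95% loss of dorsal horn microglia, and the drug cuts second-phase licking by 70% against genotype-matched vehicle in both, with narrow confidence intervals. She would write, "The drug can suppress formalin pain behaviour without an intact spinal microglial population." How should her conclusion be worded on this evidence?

The claim depends first on which cells are missing when the drug acts. Tamoxifen induces the toxin receptor in microglia and in other CX3CR1-expressing cells. Over three weeks, short-lived circulating monocytes are largely replaced, while microglia and some resident macrophages remain sensitive. Depletion will therefore extend to the brain and probably to some peripheral tissues. That would complicate assigning a lost drug effect to spinal microglia, but here the effect survives.

The toxin then kills the cells, leaving debris and potentially provoking cytokine release and astrocyte activation. One day later, the cord cannot be assumed to be normal apart from its missing microglia. However, the drug is compared with vehicle in equally depleted animals, and the sentence makes no claim that the tissue is otherwise normal. Repopulation takes days, so it cannot plausibly restore the population during a formalin test lasting about an hour.

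The surviving 5% could still respond to the drug, and might even contribute disproportionately. This would undermine a statement that microglia play no part, or that the mechanism is identical in both genotypes. She has written neither. A population reduced by 95% in the dorsal horn is plainly not intact.

Finally, licking could fall because the animals are sedated or weak, but movement is unaffected by the dose in both genotypes. Depletion might itself lower second-phase licking and leave little to suppress, yet a 70% reduction against matched vehicle with narrow intervals shows that a measurable response remained. Randomisation and blinding cover allocation and scoring, and her wording stays with the behaviour actually measured.

Her conclusion should stand as written: "The drug can suppress formalin pain behaviour without an intact spinal microglial population." On the stated results, I am confident that this is supported and needs no further qualification.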